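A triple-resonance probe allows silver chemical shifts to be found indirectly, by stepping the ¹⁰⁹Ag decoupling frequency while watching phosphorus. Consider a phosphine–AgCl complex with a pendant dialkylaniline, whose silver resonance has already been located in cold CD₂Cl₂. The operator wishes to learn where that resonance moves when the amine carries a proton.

Indirect detection needs Ag–P coupling, and whether any remains depends chiefly on the acid's anion. With triflate, AgCl can precipitate even near −70 °C, leaving a phosphonium ion that responds to no silver frequency. Tetrafluoroborate is suspect too, although untested. Chloride appears to join the metal and keep it on the ligand.

Accordingly, chill the solution in dry ice and deliver 0.25 µL of 4 M HCl in dioxane per µmol of complex. Load it at −70 °C and verify the N–H by ¹H–¹⁵N HSQC. Before searching for silver, obtain a doublet in the proton-decoupled phosphorus spectrum. An initial hump may need warming to −60 or −50 °C to split. Higher temperatures risk decomposition.

Now step the silver frequency until the doublet collapses, searching a few hundred ppm downfield of the parent. Report the shift as that of a probable ammonium dichloroargentate zwitterion, since it reflects added chloride as well as protonation. Support is limited to one ligand and computed parameters, so compare with your own calculations and recheck sample integrity afterward.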